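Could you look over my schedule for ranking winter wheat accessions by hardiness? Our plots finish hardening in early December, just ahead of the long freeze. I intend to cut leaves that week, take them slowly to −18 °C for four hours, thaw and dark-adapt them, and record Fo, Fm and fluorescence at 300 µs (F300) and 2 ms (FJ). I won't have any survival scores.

Cutting straight after hardening is customary, but such leaves predict survival poorly. Move your harvest to late winter, after weeks of frost and before regrowth, and choose undamaged blades.

Calculate trapping T = Fo(1 − Fo/Fm), electron transport T(Fm − FJ)/(Fm − Fo), and reaction-center density T(FJ − Fo)/[4(F300 − Fo)]. Across accession means, each should correlate negatively with dissipation, Fo − T. If so, rank high values as hardier. Otherwise, harvest again later. This check has limited support, so verify your favorites with whole-plant regrowth tests.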